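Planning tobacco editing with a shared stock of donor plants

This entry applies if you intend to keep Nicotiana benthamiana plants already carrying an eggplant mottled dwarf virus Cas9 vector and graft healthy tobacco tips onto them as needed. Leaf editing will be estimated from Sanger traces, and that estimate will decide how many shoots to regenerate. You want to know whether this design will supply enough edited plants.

Watch for two shortfalls: weak editing in healthy grafts, and fewer edited shoots than the traces predict.

Fix the orientation first. When a phytoene desaturase guide is delivered after healing, tobacco scions reach only about a third of the leaf editing of tobacco rootstocks. That difference isn't established for donors infected beforehand, but tobacco underneath is still the starting choice. The dependable route is to keep your stock plants as a source of sap.

1. Wedge-graft uninfected N. benthamiana onto tobacco, both six to eight weeks old, in insect-proof containment.
2. Heal for seven days under constant light at 27°C and 80% humidity, then grow at 25°C with 16-hour days.
3. Rub the sap onto two scion leaves.
4. About four weeks later, check editing in young, symptomatic tobacco leaves, confirming your Sanger estimate by amplicon sequencing.

Then fix the shoot count. However accurately you measure the leaves, expect the edited share of regenerants to be about half their value. Raise at least double the number that the leaves imply, and recalculate once 20–30 are genotyped.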